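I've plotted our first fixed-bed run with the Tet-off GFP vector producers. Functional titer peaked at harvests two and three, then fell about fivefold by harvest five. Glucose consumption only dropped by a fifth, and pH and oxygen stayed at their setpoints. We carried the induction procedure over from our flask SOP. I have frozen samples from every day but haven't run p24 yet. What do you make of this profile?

My best bet is that the producers are losing output through vector protein toxicity, particularly if the envelope is VSV-G. An early peak and decline is common after induction, and stressed cells can keep consuming glucose. Your readings argue against major cell loss, though bulk probes can miss poorly supplied parts of the bed.

Does your flask SOP include a wash? That may favour an early peak and steep fall, even with little detachment. For 293T producers in about 1 ng/mL dox, medium changes alone suffice for induction and may give steadier output.

Next I'd consider reduced infectivity, from falling envelope expression or harsher spent medium. Dox carryover would delay the rise rather than cause a late fall. Do check whether the feed or serum lot changed midrun.

Run p24 on all the samples together, and retiter the peak and last harvests on one plate. If p24 falls with titer, production is declining. If it holds, suspect poorer particles or p24 released by dying cells. LDH and lactate will help separate damage from medium stress, although freezing can reduce LDH activity.

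Next run, skip any wash if your dox is that low, and compare total TU across all harvests with this run. Induce a parallel flask with matched cell density and medium per area. If both still fade, accept the window, pool harvests two to four and stop there. If only the bed fades, induce at lower density and exchange medium twice daily, chilling each harvest promptly.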